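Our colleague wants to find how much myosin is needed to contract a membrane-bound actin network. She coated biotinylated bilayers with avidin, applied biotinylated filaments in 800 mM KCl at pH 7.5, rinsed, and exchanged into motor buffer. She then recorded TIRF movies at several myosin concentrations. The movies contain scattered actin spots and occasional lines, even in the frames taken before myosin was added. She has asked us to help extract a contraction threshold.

The standard analysis plots clustering against myosin concentration, but it assumes that there was a network to contract. Hers probably never formed. High salt screens the attraction that carries negatively charged actin to positively charged avidin, so few biotins are captured. Moving to motor buffer cannot recover filaments already rinsed away. A fitted threshold could therefore reflect missing actin.

She should first view the spots in widefield, which may reveal filaments swinging from single attachments. She should then rebuild at 50 mM KCl, giving successive doses of 10–100 nM actin about ten minutes each until coverage is steady, and flush with five to ten chamber volumes of that buffer. Neutravidin is the alternative if she wants to keep high salt, or if a parallel biotin-blocked chamber holds many filaments.

These conditions rest on qualitative imaging, mostly at 50 mM and 1 M, so loading at 50 and 800 mM side by side would test the diagnosis. Once dense, stationary filaments persist in motor buffer, she can repeat the myosin titration and fit the threshold.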